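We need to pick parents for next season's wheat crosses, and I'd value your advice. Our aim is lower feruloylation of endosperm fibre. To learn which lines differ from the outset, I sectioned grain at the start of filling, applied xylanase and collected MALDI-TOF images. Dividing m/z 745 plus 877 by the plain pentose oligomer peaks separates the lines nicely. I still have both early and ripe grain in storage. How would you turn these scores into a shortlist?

I would rescore the lines first, because you may have ranked them by acetyl content. Immature wheat arabinoxylan is rich in acetyl esters, and its sodiated fragments appear at:

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

Five pentoses with one acetyl give 743.22, whose M+2 isotope nearly coincides with feruloylated tetrapentose at 745.22. The same happens with 875 and 877. An ordinary TOF merges each pair, and in early grain the isotope can be the larger share.

**The essential change is to digest with acetylxylan esterase alongside GH11 xylanase.** A CE6 enzyme is a reasonable choice, provided your batch leaves a feruloylated standard unchanged. Sodium hydroxide won't do, since ferulate would be lost as well.

Exchange both enzymes into water and mist them on, beginning near 5 U/mL xylanase and 0.3 µL/mm². Allow three hours at 40 °C in water-saturated air. On your youngest material, step up the esterase until the peaks repeating every 42 Da are gone. Treat all lines that way, ripe samples included, so that the scores are comparable. Keep a neighbouring section on xylanase only to see each line's acetylation.

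Next, apply a fixed amount of internal standard, such as xyloglucan heptasaccharide, to track differences in tissue response. Coat with equimolar DHB and dimethylaniline for an even matrix.

Accept a score when 745 and 877 remain without 743 and 875. If removal is incomplete, subtract the expected isotope, roughly a tenth of each leftover parent, and never select a line on a tiny remainder.

Finally, rank the lines within each stage by feruloylated signal divided by nonferuloylated signal, remembering that unequal ionization makes this a relative score. The evidence for this procedure comes from a single cultivar, so inspect the controls for every line. Shortlist those that stay low across replicates and in ripe grain.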